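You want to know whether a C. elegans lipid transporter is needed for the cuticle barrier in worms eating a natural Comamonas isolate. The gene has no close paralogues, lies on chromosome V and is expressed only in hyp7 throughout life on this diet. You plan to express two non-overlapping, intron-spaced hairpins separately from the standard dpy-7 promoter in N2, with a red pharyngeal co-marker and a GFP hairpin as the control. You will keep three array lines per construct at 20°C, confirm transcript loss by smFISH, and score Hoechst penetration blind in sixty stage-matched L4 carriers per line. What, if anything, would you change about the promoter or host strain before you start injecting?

The transporter is expressed only in hyp7 on this diet, and the readout is dye entry at L4. The dpy-7 promoter drives hypodermal expression from embryogenesis through the larval stages, covering the period when that cuticle is built. Transgenic hairpins also let the worms eat Comamonas undisturbed. On its face, this promoter in N2 suits the job.

If a well-executed experiment still gave me the wrong answer, my first suspect would be spreading. N2 has systemic RNAi, so a hairpin made in the hypodermis can silence elsewhere, and dpy-7 is not strictly confined to hyp7 anyway. But other tissues have no target transcript to lose, and the question is whether the gene is needed at all. Silencing of an unintended gene is also unlikely to explain agreement between two non-overlapping hairpins, especially without close paralogues. A sid-1 or tissue-rescued rde-1 host would add a mutant background without removing a real ambiguity.

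Could the arrays themselves damage the barrier? Many copies of a collagen promoter might compete for transcription factors, but the GFP hairpin lines carry that burden too, and three lines per construct should expose an odd array. Mosaicism is a modest concern because a red pharynx doesn't guarantee hypodermal inheritance. However, hyp7 is a syncytium, so nuclei retaining the array should supply silencing RNA to the shared cytoplasm.

Timing could mislead in two ways. Promoter activity oscillates with the moults, although I expect silencing to outlast the troughs, and smFISH will show whether the transcript is depleted. Comamonas can also speed development, but matching by stage deals with that. The decline in dpy-7 activity in adults comes too late to matter. Residual protein would limit what I could claim from a negative result, as with any knockdown, without making another promoter a better choice.

I would change neither the promoter nor the host, and would start injecting as planned. I am confident the design fits the question, and would read increased Hoechst entry with both hairpins, alongside transcript loss and intact controls, as good evidence that the barrier needs this transporter on this diet.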